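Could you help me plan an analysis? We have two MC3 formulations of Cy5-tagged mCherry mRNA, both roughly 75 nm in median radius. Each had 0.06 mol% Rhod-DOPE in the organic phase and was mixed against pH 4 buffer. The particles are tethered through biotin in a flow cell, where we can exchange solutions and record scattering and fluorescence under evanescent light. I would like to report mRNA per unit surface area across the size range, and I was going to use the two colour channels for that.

Make a companion batch of each formulation with labelled PEG-lipid for your area measurement, and treat rhodamine as a probable volume signal. Rhod-DOPE carries a negative charge, so it likely condenses with positively charged MC3 during mixing, just as mRNA does. Cy5/rhodamine would then stay almost level over a doubling of radius, even though mRNA per area really doubles.

Begin at the microscope by stepping the flow cell through 0–30% iodixanol while recording scattering. Reference the signals to silica size standards, and extract each particle's radius and refractive index from a Rayleigh–Gans–Debye fit. Exclude poorly fitted particles and the size range where scattering has stopped climbing. Avoid sizing from the square root of rhodamine, which would exaggerate size differences.

Account for the decaying field in both scattering and fluorescence, or your slopes will come out low. The fluorescence divisor is the average of exp(−z/d) across the particle, where z is distance above the glass and d is the intensity decay length. Analyze Cy5-negative particles separately, allowing for perhaps one in ten.

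Next comes the deciding step. Fit log intensity versus log radius for every label. Expect roughly 3 for rhodamine and Cy5, and 2 for PEG-lipid. Cy5 may run slightly higher, at 3r/(r−t), if a shell of thickness t excludes RNA. With cargo exponent a and dye exponent b, the ratio changes by (r₂/r₁)^(a−b) between two radii.

Finally, graph log dye versus log Cy5, which hardly depends on your sizing. If loading is uniform, rhodamine should give 1 and PEG-lipid 2/3. Put little faith in a gentle downward drift of intensity/r³, since radius uncertainty alone creates it.

Your particles fall within the narrow range of composition and size for which this behaviour is known. Even so, the dye's interior position and the role of charge are inferences, so report the exponents you measure.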